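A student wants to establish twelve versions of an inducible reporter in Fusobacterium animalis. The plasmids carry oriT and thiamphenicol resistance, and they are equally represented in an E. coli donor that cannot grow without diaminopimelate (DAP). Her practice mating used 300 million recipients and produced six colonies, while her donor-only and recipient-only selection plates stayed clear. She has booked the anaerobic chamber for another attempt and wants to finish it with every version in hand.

Question 1. Did the practice mating fail, and how large should the next one be?

It worked normally. Six divided by 300 million is 2 × 10^-8, within the usual untreated range of 10^-8 to 10^-7 per recipient. A 95% chance of collecting k equally common plasmids takes about k × ln(20k) independent transconjugants. Twelve require 66, so she needs about 3.3 billion untreated recipients, plus a margin for sibling colonies and uneven representation.

Question 2. How can she obtain more transconjugants from those cells?

She should pretreat the recipient with ethanol, which can raise efficiency around fourfold. Heat shock helps some other bacteria, but 15 minutes at 42°C has no demonstrated value here, and choosing it could cost three quarters of the attainable efficiency. Her procedure is as follows.

1. Culture the donor for about 9 hours. Culture the recipient anaerobically for about 6 hours in tryptic soy broth containing 5 µg/mL hemin and 1 µg/mL menadione.
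2. Spin each at 3,500 × g for 5 minutes and wash in medium without antibiotics.
3. Hold the recipient alone in 12% (vol/vol) ethanol for 15 minutes, then wash the ethanol away.
4. Combine the partners in 1 mL of supplemented broth and spin at 1,500 × g for 5 minutes.
5. Spot on Columbia agar containing hemin, menadione and 300 µM DAP. Incubate anaerobically at 37°C for 18 to 20 hours.
6. Select anaerobically on DAP-free agar with 5 µg/mL thiamphenicol, and genotype colonies to find all twelve.

Question 3. How will she know that the treatment helps her strain?

She has to test it, because the benefit is known for only one strain and its mechanism is unclear. She should divide several independent cultures into treated and untreated portions and count viable cells before and after exposure. Total transconjugants should rise along with the per-recipient frequency, since cell death alone can lift the latter. Poor survival calls for less ethanol or less time.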